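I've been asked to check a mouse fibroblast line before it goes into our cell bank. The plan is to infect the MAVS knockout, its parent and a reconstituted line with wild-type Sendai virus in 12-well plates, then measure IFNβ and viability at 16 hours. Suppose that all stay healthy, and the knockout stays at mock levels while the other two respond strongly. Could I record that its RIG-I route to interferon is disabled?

I'd be resting a pathway claim on a lone stimulus and readout. That can go wrong when the deleted protein carries only part of the signal, and another route keeps the output up. It is how TRAF6-deficient fibroblasts can be misjudged: their interferon looks normal with this virus, perhaps owing to its antagonists.

But this knockout is MAVS, the core adaptor through which RIG-I induces interferon. There is no route around it, and wild-type Sendai readily shows its loss. The supposed result is also an outright defect, so nothing would have been masked.

Yes, then. The parent would show that the infection worked, and the rescue would tie the failure to MAVS. I'll run it as written and, given that result, bank the line.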